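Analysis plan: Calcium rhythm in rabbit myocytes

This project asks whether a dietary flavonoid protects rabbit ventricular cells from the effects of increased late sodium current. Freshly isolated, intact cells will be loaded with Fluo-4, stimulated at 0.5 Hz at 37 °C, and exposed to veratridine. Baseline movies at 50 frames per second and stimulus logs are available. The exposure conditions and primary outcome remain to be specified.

Dose selection will precede all efficacy testing. We will pilot veratridine near 20 nmol/L, which can produce unpaced transients within minutes in paced mouse myocytes. Support for that value is narrow and does not extend to rabbits, so we will titrate under our own conditions. Progress toward hypercontracture will prompt a reduction, and continued regularity a small increase. The final dose must sustain extra events in cells that survive every treatment.

We will not adopt micromolar voltage-clamp doses. Beating cells probably amplify a small persistent current by accumulating sodium and then calcium, so those doses may be a hundredfold too high and leave nothing to rescue.

Each initially regular cell will pass through baseline, veratridine, added flavonoid, and flavonoid washout, each lasting over two minutes. We will count peaks unmatched to stimuli in the last 50 seconds, recorded continuously. The primary outcome is 1 − (mean count with both agents)/(mean count with veratridine only).

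Events should return on washout and decline with 50 µmol/L lidocaine. Flavonoid-only recordings will check normal transients. Claims about channel selectivity will await direct current measurements.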